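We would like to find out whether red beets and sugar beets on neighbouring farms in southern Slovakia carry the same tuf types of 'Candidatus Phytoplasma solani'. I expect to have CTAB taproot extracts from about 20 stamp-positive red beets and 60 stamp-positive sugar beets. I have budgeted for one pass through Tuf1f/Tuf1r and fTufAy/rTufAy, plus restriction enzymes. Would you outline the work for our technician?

Budget for a second amplification, or you may have no red beet types to compare. In Pannonian taproots, the assay you've chosen can fail across a complete batch of infected red beets. It also gives too little product from nearly half of sugar beets, so allow for 25 to 30 of your 60. Most such extracts still amplify for vmp1, so your technician should not discard them as bad DNA.

Purchase fusAF1, fusAF2 and tufBR1 with the other primers. After the first pass, set aside the clear products. Every extract with a poor or missing band then goes into fusAF1/tufBR1, and that product goes into fusAF2/tufBR1. This rescues red beets and should leave only about three sugar beets untyped.

Give each product an HpaII digest and a separate TaiI digest, and match the patterns to tuf-a, tuf-b and tuf-d controls on 8% polyacrylamide. Expect that tuf-d may dominate the sugar beets. Keep any double failures as partial genotypes, and compare the two crops using the combined results of both assays.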